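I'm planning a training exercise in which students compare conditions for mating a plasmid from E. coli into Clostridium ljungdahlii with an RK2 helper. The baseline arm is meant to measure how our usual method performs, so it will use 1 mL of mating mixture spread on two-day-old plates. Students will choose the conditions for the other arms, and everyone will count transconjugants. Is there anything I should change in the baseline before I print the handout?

In helper-assisted matings into C. ljungdahlii, the transconjugant count depends on plate age and spreading volume even when the number of cells is fixed. Fresh plates, which include ordinary two-day-old ones, lower the yield, and so does a large volume. That becomes a problem when someone needs a strain and gets too few colonies. I would tell that person to spread about 100 µL of concentrated mixture on well-dried, anaerobic plates poured about two weeks earlier.

Your baseline, however, exists to measure how your usual method performs. The two-day-old plates and the 1 mL are part of what you are measuring. If you changed either, the arm would stop representing your lab's practice, and students could no longer tell whether their own choices improve on it. A low count there is a useful result.

Give every arm the same numbers of donor, helper and recipient cells, and select them all identically so that the counts can be compared. Print the handout with the baseline at 1 mL on two-day-old plates.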